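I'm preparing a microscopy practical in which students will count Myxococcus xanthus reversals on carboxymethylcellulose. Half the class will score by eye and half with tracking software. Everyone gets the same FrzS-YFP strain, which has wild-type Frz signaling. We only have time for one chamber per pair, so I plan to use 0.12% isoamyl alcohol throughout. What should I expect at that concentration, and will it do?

Expect plenty of countable reversals. A single strong dose becomes misleading when you are assigning a role from a mutant that may have lost a brake, since such cells can reverse excessively at low stimulus and stop at high stimulus. Your cells have wild-type signaling, and 0.12% lies within their usual working range of 0.1–0.15%.

Have students take a frame every 15 seconds, follow each cell for at least 10 minutes, and count direction changes accompanied by a FrzS-YFP pole switch. Go ahead with your one concentration.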